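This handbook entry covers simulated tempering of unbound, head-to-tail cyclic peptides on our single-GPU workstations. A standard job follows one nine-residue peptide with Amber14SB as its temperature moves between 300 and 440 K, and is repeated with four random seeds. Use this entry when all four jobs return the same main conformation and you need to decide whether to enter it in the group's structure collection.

Trajectories generated with one protocol face the same barriers, whether temperature changes along one trajectory or through replica swaps. If escape requires adjacent ψ angles to turn together, all four seeds can stall in one basin.

1. Plot the backbone torsions that distinguish the clusters against time. Populations mean little without repeated passages in both directions.
2. Raise only the temperature ceiling, to 500 K or until crossings recur. If the main cluster shrinks at 300 K, trapping is implicated.
3. Try replica exchange, and separately substitute Amber96 ψ parameters. Making one change at a time shows which matters.
4. Collect Amber96 and Amber14SB runs under both samplers in generalized Born solvent. Different protocols tend to make different mistakes while sharing the native fold.
5. Drop the first 10% and merge equal numbers of 300 K frames, so that no protocol outvotes another.
6. Align the backbones, retain principal components covering 80% of the coordinate variance, and cluster with HDBSCAN. Deposit the largest cluster's centroid, since recurring structures accumulate there.

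Label the entry as a prediction. Support comes mostly from a few rigid peptides, so check it against NMR data when available.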